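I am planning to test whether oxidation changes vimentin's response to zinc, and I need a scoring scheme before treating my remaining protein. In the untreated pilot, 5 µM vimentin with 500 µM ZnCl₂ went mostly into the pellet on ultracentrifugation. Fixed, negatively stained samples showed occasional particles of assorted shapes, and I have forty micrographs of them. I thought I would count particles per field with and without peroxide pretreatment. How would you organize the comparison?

Change the readout first. A substantial pellet alongside almost bare grids suggests that your micrographs miss most of the product. Zinc can gather vimentin into bundles big enough for a light microscope. They may attach poorly to grids or wash away, although that explanation has not been tested. Your counts could therefore say little about assembly.

1. Desalt oxidized and mock-treated protein into identical 5 mM PIPES buffer, pH 7.0, and adjust both to 10 µM.
2. Start each reaction on the slide itself, combining 5 µL of protein with 5 µL of 1 mM ZnCl₂. Also run protein alone, zinc alone and a positive control at 2.5 mM final zinc.
3. Apply a coverslip and wait 15 minutes at room temperature. Do not wash the sample or let it dry.
4. Survey broad areas by differential interference contrast, then score the fraction of each field covered by fibres.
5. Verify their protein content by confocal imaging of reactions containing one part FITC-vimentin to four parts unlabelled.

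Treat independent reactions as your replicates, and mix them identically, because handling may affect bundle shape.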